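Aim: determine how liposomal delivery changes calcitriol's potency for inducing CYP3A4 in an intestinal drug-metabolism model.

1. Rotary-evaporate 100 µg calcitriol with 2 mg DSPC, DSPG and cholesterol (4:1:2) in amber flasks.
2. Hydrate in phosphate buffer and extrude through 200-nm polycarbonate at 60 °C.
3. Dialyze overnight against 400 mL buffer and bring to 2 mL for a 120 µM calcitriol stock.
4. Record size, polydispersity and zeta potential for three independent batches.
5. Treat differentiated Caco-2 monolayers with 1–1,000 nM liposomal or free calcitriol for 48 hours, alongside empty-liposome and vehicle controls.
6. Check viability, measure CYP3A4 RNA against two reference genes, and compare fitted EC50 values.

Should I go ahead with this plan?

Checking the stock arithmetic, I find that 100 µg of calcitriol is about 240 nmol, which in 2 mL gives 120 µM. The stated concentration therefore assumes that everything survives extrusion and dialysis, and no step measures whether it does.

Dialysis works well for cargo that is trapped behind the bilayer or practically unable to leave it. Calcitriol is lipophilic, but its three hydroxyl groups and opened ring make it less firmly anchored than cholesterol, and tightly packed DSPC may accommodate it poorly. Here roughly 2 µL of lipid faces 400 mL of buffer, a ratio near 200,000. With a rough, illustrative membrane partition coefficient of 10,000 to 100,000, only about 5 to 35 percent would remain at equilibrium. Overnight dialysis might not reach that point, but even complete escape would give only 0.25 µg/mL in the bath, so I cannot count on poor solubility to prevent it.

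The free drug suffers no equivalent loss. If a fifth remained, equally potent liposomes would appear five times weaker, while size, polydispersity and zeta potential could all look excellent.

My other worries are smaller. Amber flasks limit light damage, and 60 °C is appropriate for extruding DSPC, although it may isomerize some calcitriol. Differentiated Caco-2 cells can induce CYP3A4 through the vitamin D receptor, and the empty liposomes and viability checks cover carrier effects. Release into the culture medium is part of how the formulation performs.

I would go ahead with one change: measure intact calcitriol in each finished batch by HPLC after dissolving the liposomes in solvent, shortly before use, and dose from that value. I am unsure how large the loss will be, but quite confident that assuming 120 µM risks a misleading EC50 comparison.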